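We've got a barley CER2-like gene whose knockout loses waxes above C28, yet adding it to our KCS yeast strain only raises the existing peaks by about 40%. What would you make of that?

My best bets are the wrong KCS partner or the expression conditions. The knockout is good evidence that your protein is needed for elongation beyond C28, but CER2-like proteins work only with particular condensing enzymes, mainly the CER6 type. A 40% rise without longer products could be weak stimulation or just culture variation, so check it across independent transformants, normalized to total fatty acids.

If you induce with galactose, a capable pair may only raise existing peaks. Try both genes behind the constitutive GPD promoter in a wild-type diploid, grown on glucose for 72 hours. This can reveal extension with maize pairs, for unknown reasons, though barley may differ.

Under those conditions, I would test your current KCS and a barley CER6 homolog expressed in the affected tissue, each with and without your gene. Include Arabidopsis CER6 with CER2 as a positive control, plus the reciprocal swaps. Use three or four transformants each. If your gene yields 30:0 only with another KCS, the pairing was the problem.

If only Arabidopsis CER2 works, check your protein by blot, then try an untagged or codon-optimized version, since barley genes can be very GC-rich. Also check that the KCS strain makes appreciable 28:0, because otherwise there is little to extend. If even the positive control lacks 30:0, spike a pellet with C30 acid to test recovery and detection.

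Should yeast remain negative with sound controls, including in a second diploid strain, coexpress the pair in Nicotiana benthamiana or complement Arabidopsis cer2, which supplies the rest of a plant elongase complex.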